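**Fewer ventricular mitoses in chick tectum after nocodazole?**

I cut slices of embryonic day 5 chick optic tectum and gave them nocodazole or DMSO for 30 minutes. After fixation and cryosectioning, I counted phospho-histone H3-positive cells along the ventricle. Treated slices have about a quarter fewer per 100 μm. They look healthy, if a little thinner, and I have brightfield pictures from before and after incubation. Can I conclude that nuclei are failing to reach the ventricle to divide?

**Best answer**

The thinner wall is the clue. Microtubules keep progenitors tall and narrow, and without them the cells shorten and their apical endfeet widen. The same mitoses then occupy a longer edge. In mouse cerebral wall, brief nocodazole can lengthen that edge about 1.2–1.3-fold, which alone removes about 20% from the density. That could be most of your effect. Results differ between labs, and chick tectum may behave differently, so get the factor from your own pictures.

1. Trace the curved ventricular edge of each slice between the same two landmarks before and after incubation. Avoid fixed-width boxes, which conceal any lengthening.
2. Divide the final length by the starting length. Divide each treated ratio by the mean DMSO ratio to get the expansion factor, s.
3. For each treated slice, calculate **corrected density = s × 100 × count / traced length in μm**, using the length along which you counted. This step matters most. If s were 1.25, a density at 75% of control would become about 94%.
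4. Confirm the spreading by measuring wall thickness or viewing ZO-1 outlines en face. The outlines also reveal spreading perpendicular to your sections. If mean endfoot area grows by about s², expansion is similar in both directions, and sections of fixed thickness need s² in place of s. That could turn your deficit into an excess.
5. Report raw density, s and corrected density, and include the uncertainty in s when comparing with DMSO.

Interpret only the difference that survives. A remaining deficit would fit impaired apical nuclear migration, although a small one may be within your error. Nocodazole can also hold cells in mitosis, which pushes the count upward, so you would need to track nuclei live to say how many fail to arrive.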